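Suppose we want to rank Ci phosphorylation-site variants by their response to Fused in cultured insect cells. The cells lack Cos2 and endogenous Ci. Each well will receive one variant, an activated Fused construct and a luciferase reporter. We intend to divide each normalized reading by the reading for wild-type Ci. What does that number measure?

Every well lacks the scaffold. Write each reading as B × R, where B is that variant's no-kinase baseline and R its fold response. Dividing by wild type mixes both factors, so measure B and calculate R = reading/B.

However, R belongs to that background. In fly wing discs, variants that respond with Cos2 can stay flat or fall without it, which is a risk in culture too. If only wild type gives R above one, judge the variant with Cos2 restored, and under Hedgehog stimulation with and without Fused kinase activity.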